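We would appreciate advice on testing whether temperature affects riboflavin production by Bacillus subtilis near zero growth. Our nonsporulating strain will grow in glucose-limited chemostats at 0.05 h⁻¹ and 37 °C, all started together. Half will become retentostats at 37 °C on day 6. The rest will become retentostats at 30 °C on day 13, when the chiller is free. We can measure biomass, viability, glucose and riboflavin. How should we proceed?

Start the cooler group a week later, so that every culture spends six days in the chemostat. As planned, your groups receive 7.2 and 15.6 volume changes, and you could not separate temperature from that history. Washing out the starting medium does not ensure that cells respond alike when glucose becomes scarcer.

This is a precaution for Bacillus. A longer slow chemostat can roughly double subsequent maintenance and lower viability in recombinant Komagataella phaffii, but the evidence is slight, and that size should not be assumed for another organism or a faster rate.

Set a narrow switching window with a firm upper limit, count backward to inoculation and verify steady state. Analyze any late run on its own. To justify a wider window, replicate two durations at one temperature.

Measure viability throughout, because dead cells accumulate behind the filter. For each run, fit biomass accumulation with death included, using qS = μ/YXS + mS + qP/YPS. This splits uptake per viable biomass into growth, maintenance and production, using maximum yields YXS and YPS. Then compare qP and mS between temperatures.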